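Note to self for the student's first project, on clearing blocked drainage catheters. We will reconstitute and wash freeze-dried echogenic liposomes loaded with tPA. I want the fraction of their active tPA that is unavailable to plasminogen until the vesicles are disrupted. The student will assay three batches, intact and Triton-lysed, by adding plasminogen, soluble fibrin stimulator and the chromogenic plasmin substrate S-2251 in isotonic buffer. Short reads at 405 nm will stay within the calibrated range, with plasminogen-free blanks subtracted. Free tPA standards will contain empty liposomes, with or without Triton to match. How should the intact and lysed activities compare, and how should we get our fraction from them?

We start with what can reach what. Plasminogen is a protein of about 90 kDa and cannot cross an intact bilayer, so the intact sample reports accessible tPA, while the lysed sample reports all the active tPA. Even if some S-2251 enters the vesicles, any direct cleavage by tPA also appears in our plasminogen-free blanks.

Now, these liposomes can carry tPA on their surface, and freeze-drying may leave some of them leaky. That would complicate a claim about how much protein was originally encapsulated. But we are asking how much activity is unavailable after reconstitution and washing, so exposed or leaked enzyme properly counts as available. Could the assay itself open the vesicles? With isotonic buffer, short reads and no ultrasound, we have little reason to expect much of that.

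Next we ask whether lysis changes the signal for some other reason. Gas-containing liposomes scatter strongly at 405 nm and Triton clears them, but each condition's blank carries the same scatter and drift. Triton and lipid may also alter plasminogen activation, which our matched standards account for. Lipid might stimulate tPA unevenly between the conditions, but it is present in those standards, and both conditions receive the fibrin stimulator. Because plasmin accumulates during the read, absorbance rises roughly with time squared, so we take that slope for samples and standards alike, within the calibrated range.

We are left with no artifact likely to distort the comparison, and the student can proceed as planned. We convert each reading to active tPA using its matching curve, and expect lysed activity to exceed intact activity, or equal it within error if little is sheltered. Our fraction is lysed minus intact, divided by lysed, calculated for each batch and reported as the mean and spread of the three.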